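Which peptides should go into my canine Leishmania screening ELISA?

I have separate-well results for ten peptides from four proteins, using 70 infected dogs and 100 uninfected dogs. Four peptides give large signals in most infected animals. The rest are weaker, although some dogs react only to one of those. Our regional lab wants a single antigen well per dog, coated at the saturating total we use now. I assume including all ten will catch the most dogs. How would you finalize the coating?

Including all ten could catch fewer dogs than a smaller selection. A mixed well typically reads below a dog's best individual well, and the gap grows with each peptide. Among N equimolar peptides, a given neighbor is identical only about 1/N of the time, so antibodies probably hold on by one arm and wash away. That explanation is unproven, but excess antigen is no guarantee against the loss.

Peptide strength matters most. Allow for a few points of lost sensitivity with strong peptides, and possibly twenty or more with moderate ones.

1. Rank the peptides by signal size and how many dogs recognize them. Give little credit for reactions barely above cutoff.
2. Begin with your four strong peptides, ideally covering several proteins. Use each at the total concentration divided by N, here one quarter.
3. Run candidate mixtures and individual peptides on the same sera with identical conjugate and substrate. Include weak responders and dogs that recognize only one peptide. Subtract each serum's no-peptide background. Set a separate cutoff for every mixture from the uninfected dogs, since it may be higher.
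4. For each dog, calculate retention = mixed signal / highest individual signal. Dogs are at risk if their best signal is below the mixture's cutoff divided by typical retention. If retention were one half, for example, a dog would need a best signal of twice that cutoff. Estimate retention separately for weak responders.
5. Accept a weaker peptide only if the larger mixture gains more infected dogs than it loses at matched specificity. Every addition dilutes your best four.
6. On independent sera, compare the final mixture with both separate-well testing and the best single peptide. If the loss is unacceptable, stay with separate wells or look for stronger epitopes.

The rough losses above rest on limited human serology, and labs get conflicting results even with two or three peptides. Your side-by-side plates will show what holds for dogs.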